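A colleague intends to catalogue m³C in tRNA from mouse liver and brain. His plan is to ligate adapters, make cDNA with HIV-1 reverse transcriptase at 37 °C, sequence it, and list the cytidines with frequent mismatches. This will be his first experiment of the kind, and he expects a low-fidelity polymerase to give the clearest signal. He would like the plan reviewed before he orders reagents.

The most useful change is to replace the HIV reaction with ProtoScript II. A mismatch appears only when the polymerase gets past the modified base. On synthetic m³C RNA, ProtoScript II stops less often and gives slightly more mutations, though that small second advantage could be noise. The difference probably lies in the enzyme, but buffer, temperature or enzyme amount could account for it. The ranking covers one sequence context, and the near-complete detection of established sites applies to human tRNA, so he should watch the controls in his mouse samples.

He should begin by adding a synthetic m³C spike-in and ligating the 3′ adapter. About two-thirds of each sample should then spend two hours with AlkB D135S at 25 °C, while the remainder is split into untreated replicates. His plan lacks this control, and without it a sequence variant or misaligned read could pass for methylation.

Every portion should be reverse transcribed with ProtoScript II for one hour at 42 °C, in the supplied buffer containing 1 mM dNTPs, 10 mM DTT and RNase inhibitor. The human tRNA performance includes a further 16 hours at 35 °C, which is workable but not shown to be better. Ligating the second adapter to the cDNA afterwards preserves truncated products.

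After sequencing, he should divide non-C calls by coverage at each cytidine, then calculate AlkB sensitivity as 1 − (treated rate / untreated rate). Reasonable opening thresholds are 20 reads, 20% mutation and 50% sensitivity, to be fixed once he has examined unmodified cytidines and replicate agreement. The spike-in and position 32 of serine and threonine tRNAs will show whether detection is working. New sites need independent confirmation, and tissue differences remain relative unless he calibrates them.

The plan should go ahead with ProtoScript II and AlkB on the order form.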